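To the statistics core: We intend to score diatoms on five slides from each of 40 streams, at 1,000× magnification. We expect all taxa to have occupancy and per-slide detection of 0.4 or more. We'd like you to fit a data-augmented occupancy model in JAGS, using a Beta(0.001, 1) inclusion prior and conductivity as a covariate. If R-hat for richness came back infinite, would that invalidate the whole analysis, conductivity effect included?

Thanks for asking in advance. You would be judging a whole model by a single integer-valued quantity. If such a quantity changes only rarely, chains can freeze at different values. R-hat compares variation between chains with variation within them, so even a difference of one can then make it infinite.

Your integer is the sum of the taxon inclusion indicators. They can freeze, probably because each can change only while its taxon is placed in no stream. The conductivity effect might meanwhile be well estimated, and you would be discarding it needlessly.

With this prior in JAGS, richness R-hats from 1.5 to infinity are characteristic of surveys that miss almost nothing, and the hyperparameters usually fare much better. Sparse surveys tend toward wide, often inflated estimates instead. Your chance of missing a taxon is at most about 0.63^40, or one in a hundred million, so we would suspect the same behaviour with slides. To find out, we would start chains from different indicator settings and look for flat richness traces. We would test the hyperparameters, including the conductivity effect, separately. If those agree across chains, report them, and give richness with a statement of where each chain stuck.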